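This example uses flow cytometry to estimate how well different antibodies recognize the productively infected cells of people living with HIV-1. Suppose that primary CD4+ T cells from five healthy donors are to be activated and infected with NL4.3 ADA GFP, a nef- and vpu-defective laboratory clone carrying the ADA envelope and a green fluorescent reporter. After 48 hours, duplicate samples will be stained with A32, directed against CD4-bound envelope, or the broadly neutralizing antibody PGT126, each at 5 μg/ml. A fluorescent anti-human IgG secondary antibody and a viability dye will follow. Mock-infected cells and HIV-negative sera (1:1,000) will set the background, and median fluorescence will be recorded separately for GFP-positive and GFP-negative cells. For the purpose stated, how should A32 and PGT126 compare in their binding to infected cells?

I need to work out what shape envelope will take on these cells. A32 recognizes an epitope hidden in the closed trimer and exposed by CD4 binding. PGT126 recognizes a V3 glycan site that is accessible without CD4.

What worries me is that this clone lacks Nef and Vpu, the two main proteins that remove CD4. Its infected cells will retain substantial CD4, which can engage envelope on the same cell and expose the A32 epitope. Without Vpu, tetherin will also hold virions at the surface, increasing the envelope available to both antibodies. Would that difference be large enough to matter? I think so, because most patient viruses have functional Nef and Vpu, and CD4 removal directly controls A32 binding. Mock cells and negative sera cannot reveal this distortion.

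I also wonder about shed gp120 coating uninfected CD4-positive cells. That could give appreciable A32 staining in the GFP-negative gate, but separate gating keeps it from being counted as recognition of productively infected cells.

With this clone, then, I expect both antibodies to stain GFP-positive cells well, with A32 possibly approaching or exceeding PGT126. That would misrepresent the cells of interest. On productively infected cells from people with HIV-1, PGT126 should bind much better than A32, provided the virus carries its glycan epitope, and A32 should stay near background. For the stated purpose, I would use existing Nef- and Vpu-intact primary isolates or patient-derived cells, identify productive infection by p24 staining with CD4 loss, and keep the defective clone as an A32-positive control.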